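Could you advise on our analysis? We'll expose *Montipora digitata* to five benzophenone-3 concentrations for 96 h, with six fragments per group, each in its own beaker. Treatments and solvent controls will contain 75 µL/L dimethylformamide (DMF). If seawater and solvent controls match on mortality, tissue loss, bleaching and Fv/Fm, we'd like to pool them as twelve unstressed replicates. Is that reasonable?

Reviewers will ask first about pseudoreplication, which your individual beakers take care of. My concern is that two groups will be called equivalent because certain symptoms are missing. Symptoms lie several steps beyond the insult, and harm that takes another route leaves them unchanged. In kidney chips, a compound can kill cells while the standard injury marker stays flat, possibly because the cells shed less of it.

Your four endpoints stand where that marker does. They will probably approve the pooling, and you may then label six stressed fragments as unstressed. In this species they show no significant response to DMF even at 1,500 µL/L, yet fragments can eject their mesenterial filaments, or digestive threads, below the customary 100 µL/L limit. Why they do so is unknown, as is whether it alters another chemical's toxicity.

The simplest way to get twelve comparable controls is to put them all in seawater and dose without solvent. Stir excess compound in seawater for at least 48 h in glass, allow an hour's settling, and make your dilutions from the central 80%, confirming them analytically. Should DMF have to stay, bring it down to about 6 µL/L or less, equal across treatments, and score ejection and deep polyp retraction under a stereomicroscope. If either is commoner in solvent controls, don't pool. Reduce the solvent and treat that run as potentially confounded.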